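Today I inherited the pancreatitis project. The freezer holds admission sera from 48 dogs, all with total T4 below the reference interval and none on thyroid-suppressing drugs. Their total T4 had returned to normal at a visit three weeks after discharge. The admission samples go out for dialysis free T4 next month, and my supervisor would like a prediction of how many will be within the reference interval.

I am tempted to say at least 80%, but that familiar figure pools all sick dogs. It is lifted by those with normal total T4, and I have none of them.

For my subgroup, the defensible forecast runs from roughly two fifths to almost all, or about 20 dogs to nearly the whole set. Findings are sparse and differ between laboratories for reasons still unknown, so I need a local check.

I will ask the laboratory how often free T4 is normal in similarly ill euthyroid dogs with low total T4, using its current kit and reference interval. If it has only pooled data, I can approximate the proportion as 1 − f/t, where f and t are the fractions with low free and low total T4. That assumes low free T4 occurs only with low total T4 and that high results are rare.

Measurement conditions can change the answer greatly, so I will pilot a few sera and keep to one laboratory and one thaw. Low admission values will not make these dogs hypothyroid, since their recovery results already support normal thyroid function.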